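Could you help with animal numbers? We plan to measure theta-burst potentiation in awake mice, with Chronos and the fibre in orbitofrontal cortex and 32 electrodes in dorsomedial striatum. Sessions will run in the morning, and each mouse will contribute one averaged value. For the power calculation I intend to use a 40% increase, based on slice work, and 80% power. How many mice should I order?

The usual trap is counting correlated electrodes as replicates, which your single value per mouse avoids. I would look instead at where the effect size comes from. An estimate obtained in one kind of preparation can shrink to almost nothing in another, taking every calculation built on it along. If your 40% is really near zero, the study will look merely underpowered, and you may keep adding mice in pursuit of a negligible change.

This can happen in your pathway. In awake mice, responses after theta-burst or 5 Hz stay about where controls are, while sustained 60 Hz drives them well down. That rests on little evidence, and other groups see large potentiation in other circuits, so your own preparation has to decide.

Order only a pilot cohort for now. Divide it among theta-burst, five minutes of 60 Hz as a positive control for depression, and time-matched test pulses alone. Record 30 minutes before and after, and put a confidence interval on each protocol's change minus the controls' change. If theta-burst gives a useful increase, size the main study from a cautious estimate of it and the variation between mice. If the interval excludes a useful increase, change the protocol before ordering more.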